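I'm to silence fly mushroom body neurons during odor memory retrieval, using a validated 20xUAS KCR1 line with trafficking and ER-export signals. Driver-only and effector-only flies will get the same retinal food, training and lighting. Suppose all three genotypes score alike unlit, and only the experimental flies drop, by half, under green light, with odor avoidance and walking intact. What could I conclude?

The light might distract flies, but the illuminated controls would drop too.

I also notice strong expression paired with improved membrane delivery. That can disturb neurons before activation, perhaps by leak or overload. The anion channel Aion with these signals can impair larval behavior at 20xUAS, which is why it starts at 5xUAS. To mislead me, though, such an effect would have to depress my unlit score, shrinking the apparent contribution of the neurons.

My unlit flies would match both controls, as expected for KCR1, whose validated 20xUAS lines leave unlit memory intact. I'd have no reason to chase stray light or reduce expression. I'll keep the line, and on that result conclude that normal retrieval needs these neurons.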